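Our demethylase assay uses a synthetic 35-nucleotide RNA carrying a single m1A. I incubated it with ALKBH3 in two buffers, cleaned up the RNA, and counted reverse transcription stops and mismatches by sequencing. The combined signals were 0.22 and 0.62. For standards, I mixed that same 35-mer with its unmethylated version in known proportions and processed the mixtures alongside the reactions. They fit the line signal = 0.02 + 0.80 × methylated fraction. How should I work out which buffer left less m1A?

Read both samples off your standard curve. Rearranging it gives methylated fraction = (signal − 0.02)/0.80, so the first buffer left about 25% of the molecules methylated and the second left about 75%.

An oligonucleotide curve can mislead when it is carried over to native RNA or to another site. Some m1A is copied as though it were ordinary adenosine, and that hidden share can change even when nearby bases match. Here, however, the standards and the substrate are the same molecule, processed together. The hidden share is already included in your slope, and the cleanup keeps the reaction buffers from affecting reverse transcription. You do not need a separate occupancy measurement.

Both readings fall within the range of the line. Run replicate reactions, include a no-enzyme incubation in each buffer to account for any chemical loss of m1A, and carry the uncertainty of the fit into your estimates. If those controls retain their methylation, use the first buffer for further assays.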